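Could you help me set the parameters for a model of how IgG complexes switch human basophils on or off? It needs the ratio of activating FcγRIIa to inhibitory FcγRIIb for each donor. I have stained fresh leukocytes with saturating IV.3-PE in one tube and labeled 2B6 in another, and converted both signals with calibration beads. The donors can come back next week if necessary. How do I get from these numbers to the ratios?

Dividing your present numbers would probably make the basophils look too easy to activate. Saturating IV.3 also binds FcγRIIb, so your numerator is roughly IIa + f × IIb, where f is the fraction of IIb bound. Basophils carry something like ten times more IIb than IIa, so an illustrative f of 0.1 would double the ratio. Dilution undercounts IIa, and neither generic Fc block nor background subtraction removes the extra signal.

Bring the donors back and proceed as follows.

1. Titrate IV.3 to saturation on both cells and anti-mouse capture beads.
2. Keep fresh, washed cells on ice in azide buffer to hold surface receptor numbers steady.
3. Add a validated Fc block, such as Human TruStain FcX. Compare staining with and without it to confirm that detection is preserved.
4. Give every IIa measurement tube unlabeled 2B6 at 10 µg/mL for about 15 minutes. Use the aglycosylated N297Q variant, whose Fc binds Fcγ receptors poorly. Leave this block out of the IIb tubes, where it would hide your target.
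5. Without washing, add saturating IV.3-PE and gating antibodies for about 20 minutes, then wash cold.
6. Stain beads at the same IV.3 concentration in each run. Fit log binding capacity against log fluorescence, convert the cell signals, and subtract the converted fluorescence-minus-one background.
7. Divide each donor's blocked IIa count by the separately calibrated IIb count.

Findings on this cross-reaction vary between labs, so run an unblocked companion tube to test it yourself. Adding 2B6 should bring IV.3 staining of B cells near background and leave monocytes essentially unchanged. If B cells stay positive, raise the 2B6. The drop on basophils estimates the error you avoided.

Enter the values as antibody-binding sites, and let the model allow for bivalent binding, which can undercount either receptor up to twofold.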